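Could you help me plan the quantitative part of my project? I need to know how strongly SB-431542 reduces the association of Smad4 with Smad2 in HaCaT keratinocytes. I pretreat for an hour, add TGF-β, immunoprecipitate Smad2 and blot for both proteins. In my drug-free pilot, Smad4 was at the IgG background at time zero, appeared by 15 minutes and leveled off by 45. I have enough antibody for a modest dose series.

Most people would start by comparing drug with vehicle in stimulated cells, and that is the right choice here. It becomes misleading when a stimulus breaks up an existing complex. EGF strips calmodulin from KSR1, for example, so an antagonist that stops the stripping can leave more complex than vehicle without strengthening resting binding. Your pilot starts at background and rises. TGF-β builds your complex, and you can measure inhibition of assembly in the usual way.

1. Keep the lysis and wash conditions from your pilot, with protease and phosphatase inhibitors present. Handle every sample cold and for the same length of time.
2. Pretreat matched dishes for an hour with vehicle or 0.1, 0.3, 1, 3 and 10 μM drug, keeping the solvent concentration equal.
3. Stimulate for 45 minutes, when assembly has reached its plateau. Include one unstimulated vehicle dish as the baseline, along with your IgG control.
4. Save some of each lysate, then precipitate Smad2 from equal amounts of total protein. Image both bands within the linear range of detection.
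5. Subtract background and calculate R as Smad4 divided by precipitated Smad2.
6. For each dose, calculate percent inhibition as 100 × [R(stimulated vehicle) − R(stimulated drug)]/[R(stimulated vehicle) − R(baseline)].
7. Blot the saved lysates for total Smad2 and Smad4 to exclude protein loss, and for phosphorylated Smad2 to confirm that the receptor kinase was inhibited. Check that the cells remain viable at the highest dose.
8. Perform at least three independent experiments, and plot inhibition against log concentration with the individual values visible.

If Smad4 recovery falls with dose while the inputs stay steady, report that the drug reduces TGF-β-induced complex formation. This is the expected consequence of inhibiting the receptor kinase, and it does not imply that the drug touches either Smad.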